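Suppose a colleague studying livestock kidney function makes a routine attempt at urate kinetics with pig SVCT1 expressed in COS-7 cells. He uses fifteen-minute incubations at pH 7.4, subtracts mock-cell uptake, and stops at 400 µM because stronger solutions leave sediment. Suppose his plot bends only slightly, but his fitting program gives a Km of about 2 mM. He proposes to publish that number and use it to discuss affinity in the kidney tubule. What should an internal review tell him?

The fitted Km is five times his highest concentration, and that concentration was set by solubility. So far below saturation, data determine Vmax/Km but barely separate the two. His number is an extrapolation.

Buffer at pH 10 would dissolve millimolar urate, and he should not reject it merely over dianion formation or cell stress. Human and mouse SVCT1 in HEK293 cells can take up tracer about as fast at pH 10 as at pH 7.4 in five-minute assays. The cause is unknown, and pig SVCT1 in COS-7 cells might behave differently, so he needs to proceed as follows.

First, shorten the incubation to five minutes, since tolerance of fifteen cannot be assumed.

Second, measure uptake of 10 µM labelled urate at both pH values, with mock cells in each buffer. Match sodium, counting any added during pH adjustment. Measure the pH afterwards and test membrane integrity. This small experiment decides whether to continue.

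Third, if activity is maintained in intact cells at a stable pH, prepare up to 1.5 mM urate in Krebs–Ringer with 20 mM CAPS at pH 10. Use that buffer for every dose and confirm that uptake is linear through five minutes.

Fourth, subtract mock uptake and fit v = Vmax × S/(Km + S), with v the rate and S the concentration. Give confidence intervals, since even this range can leave the constants loose, as it does for human SVCT1. State that they apply at pH 10.

Fifth, because his argument concerns physiological affinity, repeat the pH comparison at about 500 µM, or as near as stays dissolved. A difference there despite matching tracer rates means that the kinetics have shifted and the alkaline Km should not be read as physiological. Claims about transport in tubular fluid need measurements at that fluid's pH.

He should drop the present Km either way. If the second step fails, he should stay at pH 7.4 and publish clearance, v/S, over the soluble range.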